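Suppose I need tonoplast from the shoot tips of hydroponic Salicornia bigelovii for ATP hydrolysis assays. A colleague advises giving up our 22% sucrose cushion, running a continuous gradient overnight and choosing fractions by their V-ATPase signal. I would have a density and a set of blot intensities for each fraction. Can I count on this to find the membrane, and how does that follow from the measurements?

Yes. It locates the tonoplast and gives an enriched, though not pure, preparation.

A vesicle sediments at a speed proportional to its density minus that of the medium, so it stops where the two match. For tonoplast from these shoots on overnight sucrose gradients, that is an estimated 1.12 g/mL, or 26–31% sucrose. At your cushion's density of about 1.09 g/mL, the difference is still positive, so collecting above it risks missing much of the membrane.

A continuous 20–45% gradient spans the stopping point. Spin it at 100,000 × g for 14 hours at 4°C, and collect twelve 2 mL fractions. V-ATPase travels with the vesicles, so it marks their position whatever makes them dense.

Within the blot's linear range, signal S is proportional to the marker loaded. If you load volume v from a fraction of volume V, that fraction holds an amount proportional to SV/v. Therefore:

Fraction's share = (SV/v) ÷ Σ(SV/v).

Probe for plasma membrane H⁺-ATPase and PsbA to see the overlap with contaminants, and pool the adjacent fractions with the largest V-ATPase shares.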